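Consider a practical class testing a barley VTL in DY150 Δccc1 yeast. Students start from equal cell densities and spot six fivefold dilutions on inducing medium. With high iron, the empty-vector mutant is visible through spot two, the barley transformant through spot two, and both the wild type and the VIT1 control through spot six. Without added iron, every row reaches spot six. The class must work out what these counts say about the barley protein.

The usual first move is to subtract the empty-vector endpoint, which works here. Cytosolic iron inhibits growth, and removing it lets more dilute spots appear. Each spot receives fivefold fewer cells, so n extra spots mean visible growth from roughly 5^n times fewer cells.

Endpoints also depend on the host: BY4741 can give n = 0 for a VTL that rescues in DY150, so its negatives require retesting there. This class used DY150 already. Thus n = 2 − 2 = 0 simply means no detectable rescue under these conditions, although transport in barley remains possible.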